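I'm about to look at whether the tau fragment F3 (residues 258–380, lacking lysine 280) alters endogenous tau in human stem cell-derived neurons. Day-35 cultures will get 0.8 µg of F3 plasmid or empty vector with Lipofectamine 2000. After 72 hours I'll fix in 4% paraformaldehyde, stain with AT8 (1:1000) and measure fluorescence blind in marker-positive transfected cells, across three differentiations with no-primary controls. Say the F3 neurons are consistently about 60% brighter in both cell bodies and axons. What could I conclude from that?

First, could the antibody be seeing F3 itself? AT8 recognises tau phosphorylated around Ser202 and Thr205, which lie outside residues 258–380, so the extra tau signal has to be endogenous. The empty vector accounts for lipofection stress, and a rise in both cell bodies and axons argues against simple redistribution between them.

Then I wonder whether the cells just contain more tau. At unchanged phosphorylation, you would need about 60% more within three days. Tau turns over slowly, over days or longer, so reduced clearance alone would struggle to do that, and there is no obvious reason for the fragment to boost synthesis so much. Some contribution is possible, and stating phosphorylation per molecule would take a total-tau stain against an epitope outside F3. Either way, though, there would be more phosphorylated endogenous tau, which answers your question.

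So you could conclude that F3 does alter endogenous tau, raising its AT8-reactive, phosphorylated form in both cell bodies and axons, with about 60% more signal by 72 hours.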